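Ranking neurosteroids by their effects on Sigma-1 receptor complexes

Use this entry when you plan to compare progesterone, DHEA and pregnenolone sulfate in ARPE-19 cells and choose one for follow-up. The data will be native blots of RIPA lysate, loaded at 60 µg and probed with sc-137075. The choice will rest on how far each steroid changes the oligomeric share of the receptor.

The usual approach counts all slowly migrating signal as oligomer, but the top region of these blots is background that survives receptor knockout. Including it inflates the fractions and distorts the differences you are ranking.

1. Include wild-type and knockout lysates on the same native gel, each after three hours with vehicle or 2 µM BD-1047. The antibody's clean SDS-PAGE band does not establish native specificity.
2. On an unsaturated image, accept only regions missing from the knockout, because those depend on the receptor. If no knockout is available, provisionally accept the lower and middle regions, between which BD-1047 shifts signal.
3. Calculate middle/(middle + lower) for each lane, so that the top enters neither term.
4. Retest apparently inactive steroids, since an agonist alone may show little. One workable test combines 50 µM compound with 0.05 µM BD-1047, with PRE-084 as a positive control. Look for a fraction below that of BD-1047 alone.
5. Rank steroids within each test by their change from its matching control, so that like is compared with like.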